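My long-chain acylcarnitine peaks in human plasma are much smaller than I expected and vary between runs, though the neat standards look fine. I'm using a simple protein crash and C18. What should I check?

My best bet is loss during the crash, especially if you use neat acetonitrile. Long-chain acylcarnitines bind to albumin, and acetonitrile forms dense clumps that carry them into the pellet to a variable extent. Neat standards never face that step.

In order of likelihood, I would check the following:

- For poor extraction, try 50 µL plasma with 200 µL methanol containing labelled palmitoylcarnitine. Vortex immediately, shake for 10 minutes, chill for 20 minutes and spin at about 15,000 g for 10 minutes at 4 °C. If you already use methanol, try the same volume of isopropanol.
- If you use acetonitrile, also try bringing the plasma to 1% formic acid first, which may release bound compounds. Vortex 50 µL with 5.6 µL of 10% aqueous formic acid, keep briefly on ice, then add 220 µL cold acetonitrile. Acid in the finished extract or mobile phase is no substitute. Check your peak areas and CVs with and without it.
- If you dry the extract, a watery reconstitution solvent can leave long chains on the tube wall. Use about 80% methanol, or skip drying and inject 2 µL of supernatant.
- Lysophosphatidylcholines elute near these compounds on C18 and can suppress them. Monitor the m/z 184 fragment for overlap, adjust the gradient and finish each run with an isopropanol-rich wash to prevent phospholipid buildup.

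To separate these in one batch, prepare a plasma pool in triplicate with labelled standard added before the crash, after the crash or to the final extract, and compare with the same amount in solvent. A low final spike indicates suppression. If that is fine but the post-crash spike is low, the loss is in drying or reconstitution. If only the pre-crash spike is low, it is extraction. Let that spike equilibrate with the plasma for 20 minutes, since a standard added in the crash solvent can miss binding losses.

Also inject one extract five times. Steady areas point to preparation, while drifting ones suggest column buildup or losses in the vial. If suppression persists, try a phospholipid removal plate, checking recovery first, or mixed-mode cation exchange.

Bear in mind that palmitoylcarnitine is normally only around 0.1 µM in plasma, far below acetylcarnitine, so compare against a standard at a realistic concentration.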